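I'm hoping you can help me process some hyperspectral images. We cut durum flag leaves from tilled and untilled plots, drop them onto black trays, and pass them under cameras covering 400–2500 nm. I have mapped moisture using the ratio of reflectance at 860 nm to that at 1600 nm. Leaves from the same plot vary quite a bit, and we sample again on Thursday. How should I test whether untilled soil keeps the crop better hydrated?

First establish which way up the leaves landed, because that may explain some of your scatter. A blade lying underside up is generally brighter at 860 nm and dimmer at 1600 nm, which raises your ratio without any additional water. Anatomy or dry matter is the likely reason, given that the deep water absorptions near 1400 and 1900 nm make the top look wetter. Averaging will not rescue you if the treatments have different shares of overturned leaves.

On Thursday, lay every blade top side up, image it, flip it and immediately image it again. Extract one mean spectrum per side and plot their difference. Then fit ratio ~ side × tillage, with random effects for plot and leaf.

Also fit PROSPECT to those spectra to obtain equivalent water thickness. I expect it to agree across sides, but support is slim, so verify that on your cameras. If it agrees, use it for the older trays too. Otherwise, compare tillage using one known side. Finally, check several leaves against their mass lost on drying per unit area.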